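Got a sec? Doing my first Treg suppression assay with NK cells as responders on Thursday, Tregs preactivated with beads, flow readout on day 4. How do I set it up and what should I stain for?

I'd use autologous cells in a 96-well round-bottom plate, with 50,000 CellTrace Violet-labelled NK cells per well in 200 µl of complete RPMI. Add Tregs at Treg:NK ratios of 2:1, 1:1, 1:2 and 1:4, in triplicate if numbers allow. Assuming they're human, sort Tregs as CD4+ CD25-high CD127-low and activate for one to two days with CD3/CD28 beads at 1:1 plus about 300 U/ml IL-2, so start by Wednesday. On Thursday, remove the beads and wash twice, because carried-over IL-2 can hide suppression.

The NK cells need a cytokine to divide, and too much overrides the Tregs. I'd start with IL-15 at 1 and 5 ng/ml. If you're interested in IL-2 competition, use IL-2 at around 20 and 100 U/ml instead, accepting that fewer NK cells will divide.

Include NK cells alone with and without cytokine, Tregs alone, and NK cells with identically activated conventional CD4 cells at the same ratios. That last control separates Treg effects from crowding, although conventional cells may boost NK cells by making IL-2.

On Monday, stain with a fixable viability dye, CD3, CD4, CD56, CD16, NKG2D and NKp30, then use a transcription factor buffer for Ki-67, granzyme B and FoxP3. Keep BV421 and Pacific Blue out, as CellTrace occupies that channel. Gate on live single CellTrace-positive CD56+ cells, including the divided peaks, and exclude only events as bright for CD3 and CD4 as the T cells in that well. NK cells can pick up CD3 and stain dimly for CD4 after touching activated CD4 cells, so a strict CD3-negative gate could mimic suppression. Tregs may do this too, so compare with NK-only wells. Report percentage divided and bead-based absolute counts against stimulated NK cells alone. Four days is early for resting NK cells, so Ki-67 helps, and a spare plate for day 6 is good insurance.

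For function, give a parallel plate K562 cells at about one per NK cell for four to five hours, with CD107a antibody from the start and monensin plus brefeldin A after the first hour, then stain for IFN-gamma.

Check FoxP3 purity on Thursday, and harvest with 2 mM EDTA and firm pipetting, since NK cells stuck to Tregs get gated out and can look like suppression.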